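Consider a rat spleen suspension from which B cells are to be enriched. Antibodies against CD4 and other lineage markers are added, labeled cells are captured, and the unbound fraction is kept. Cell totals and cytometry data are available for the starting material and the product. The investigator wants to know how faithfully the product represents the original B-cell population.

Capture follows antibody binding, whatever the cell's lineage. Most rat marginal zone B cells, unlike their mouse counterparts, bind anti-CD4, nearly half as strongly as T cells. Follicular cells should escape.

Let the input contain M marginal zone and F follicular cells, and let anti-CD4 capture a fraction p of M. With general handling survival s, the outputs are sM(1 − p) and sF.

Both outputs are B cells, so purity cannot reveal p. Dividing each absolute output by its input gives recoveries of s(1 − p) and s. Hence:

p = 1 − (marginal zone recovery ÷ follicular recovery).

Staining suggests that p could be one half or more, with the survivors mostly CD4-low. This remains a prediction, so calculate it by counting IgM-high, IgD-low marginal zone cells and IgD-high follicular cells before and after separation.

A faithful product requires p near zero. Therefore, omit anti-CD4, capture T cells through CD3 or TCRαβ and myeloid cells through CD11b/c, and verify on unseparated cells that no cocktail antibody labels either subset.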